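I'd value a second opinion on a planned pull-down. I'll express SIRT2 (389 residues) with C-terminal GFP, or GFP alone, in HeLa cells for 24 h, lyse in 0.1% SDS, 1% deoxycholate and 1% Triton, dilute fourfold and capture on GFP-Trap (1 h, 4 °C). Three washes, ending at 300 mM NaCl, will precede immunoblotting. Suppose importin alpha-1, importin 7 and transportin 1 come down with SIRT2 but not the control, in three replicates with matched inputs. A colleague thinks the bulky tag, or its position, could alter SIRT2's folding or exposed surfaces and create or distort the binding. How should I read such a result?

If I imagine this conclusion proving wrong despite clean controls, I have to look for something GFP alone cannot reproduce. It covers binding to the tag and beads, but says nothing about what fusion does to SIRT2, so your colleague has identified a real gap.

How much would have to go wrong there? GFP would need to unfold SIRT2 or expose a normally hidden surface enough to recruit transport receptors through all the washes. GFP folds independently, and SIRT2's catalytic core is flanked by flexible ends, so a C-terminal tag already sits on something like a linker. It also lies at the opposite end of the sequence from the N-terminal export signal. It could alter the strength of contacts near the tail, but obstruction would more readily lose an interaction than create one. SIRT2 also shuttles through the nucleus, which makes association with import receptors plausible. Nothing described points to the tag manufacturing the result.

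The other step I cannot see through that control is lysis, when detergent might expose surfaces on abundant SIRT2 and allow new associations. However, the SDS is mixed with excess Triton and deoxycholate, and falls to 0.025% for capture. I would expect these conditions and the 300 mM salt wash mainly to remove weak partners, with extensive unfolding unlikely. Some binding could still occur in the lysate, as in any such pull-down.

I would read the result as good evidence that tagged SIRT2 associates with importin alpha-1, importin 7 and transportin 1 in HeLa extracts through its SIRT2 portion, and I would go ahead as planned. It does not establish direct contact or show which receptor carries SIRT2 into the nucleus. An N-terminal fusion or endogenous co-immunoprecipitation would extend the finding if you pursue that mechanism, but neither is needed to report this association.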